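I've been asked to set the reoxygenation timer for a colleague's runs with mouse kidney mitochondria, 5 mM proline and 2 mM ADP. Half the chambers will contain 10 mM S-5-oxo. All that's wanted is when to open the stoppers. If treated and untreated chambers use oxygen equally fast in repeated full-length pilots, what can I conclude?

An inhibitor doing nothing makes me pause, since a compound that fails in a given tissue can make an active enzyme seem dispensable. This one, inexplicably, slows proline respiration in mouse liver mitochondria but scarcely in kidney, while tetrahydro-2-furoic acid slows both. Equal rates therefore couldn't exclude proline dehydrogenase.

But that only matters if I infer something about the enzyme, and I'm setting a timer. Chambers that start with equal oxygen and consume it equally fast run low together, whatever the reason. I can conclude that one schedule serves both, and I'll calculate it from the measured rate.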